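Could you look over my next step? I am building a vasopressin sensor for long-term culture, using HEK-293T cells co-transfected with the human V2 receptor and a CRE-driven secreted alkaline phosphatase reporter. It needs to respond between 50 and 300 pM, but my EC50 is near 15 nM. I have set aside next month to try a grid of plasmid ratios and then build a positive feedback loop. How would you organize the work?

Spend that month integrating the receptor and remeasuring. Transient delivery can inflate EC50 a hundredfold or more, probably because plasmid uptake is so uneven, and every ratio in your grid would retain that unevenness.

1. Put the constitutive receptor and the reporter in separate Sleeping Beauty transposons, with blasticidin and puromycin markers.
2. Transfect 600,000 cells for 16 hours with 500 ng receptor, 2,000 ng reporter and 250 ng transposase plasmids, using 12 µg polyethyleneimine.
3. Select for roughly ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin. Untransfected controls must die.
4. Give the pool, fresh transients and receptor-free cells vehicle or 1 pM to 10 µM vasopressin for 24 hours, in triplicate.
5. Fit Hill curves from independent runs, and check that 50 to 300 pM gives rising signals more than three standard deviations above the vehicle mean.

The gain is not established for V2, so don't just divide your present EC50 by a hundred. Screen a few dozen clones if the pool is borderline, and build the loop only if those also fall short.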